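Seeing many tagged amygdala neurons after both saline and painful formalin, a hasty reader might decide that formalin adds little. But when mice are given the tagging drug soon after injection, it also captures neurons excited by handling and the needle. Waiting about five hours lets that response subside.

A chemical can look similarly unimpressive in DNA damage assays on differentiated airway cultures. The repair inhibitors used to expose lesions raise damage in the controls too. Why this tissue is so susceptible is unknown, but a lower inhibitor dose leaves more room for a signal.

A small difference, then, can mean an active control as easily as a weak treatment.

Exercise.

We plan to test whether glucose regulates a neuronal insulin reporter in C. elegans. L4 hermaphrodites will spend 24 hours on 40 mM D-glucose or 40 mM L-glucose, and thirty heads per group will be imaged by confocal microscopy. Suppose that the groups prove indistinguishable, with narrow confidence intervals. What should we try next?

Solution. L-glucose occupies the position of the saline injection and the inhibitor-treated control, and nothing in this design shows what it does alone. At 40 mM, both glucose forms in fact depress a neuronal insulin reporter, while sorbitol does not. A real response could thus be dismissed as absent or osmotic.

Adjusting timing or dose helps in those other assays, but weakening this control would destroy the osmotic match. Add water plates and 40 mM sorbitol plates instead, ideally from the very first run. For each 10 mL plate, use 400 µL of water or 1 M stock and allow a day's drying before seeding. Let sorbitol answer the osmotic question, and L-glucose the metabolic one. If both glucoses fall clearly below sorbitol while sorbitol stays near water, read their agreement as evidence that glucose acts without being metabolized.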